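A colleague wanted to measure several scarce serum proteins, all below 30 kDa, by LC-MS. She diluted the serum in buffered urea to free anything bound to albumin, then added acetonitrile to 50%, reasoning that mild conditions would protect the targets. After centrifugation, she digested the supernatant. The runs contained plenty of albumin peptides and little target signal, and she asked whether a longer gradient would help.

These signals come only from proteins that stay dissolved when solvent is added. Abundant serum proteins precipitate between roughly 50% and 60% acetonitrile. With water as the diluent, small proteins remain soluble somewhat beyond that range, but added salt brings them down earlier and closes the gap. Her mixture therefore risked losing targets while retaining albumin, and a longer gradient cannot recover discarded protein.

She should change both the diluent and the percentage. To 50 µL of serum, she should add 50 µL of pure water and 150 µL of acetonitrile, making 60%. Urea should be omitted because the solvent already partly unfolds proteins, and urea may hold albumin in solution. Ten minutes of bath sonication at 20 °C and ten minutes at 12,000 × g give a supernatant ready for vacuum-drying.

The window is not established for every target or dilution. She should screen 45–70% in five-point increments, staining for albumin and immunoblotting each target in pellet and supernatant. If nothing separates them, she should try more water.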